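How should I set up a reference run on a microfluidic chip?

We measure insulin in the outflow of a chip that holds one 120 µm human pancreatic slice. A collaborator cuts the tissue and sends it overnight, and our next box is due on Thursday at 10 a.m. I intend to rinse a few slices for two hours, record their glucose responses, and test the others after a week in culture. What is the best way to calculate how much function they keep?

The insulin in your outflow reflects both the donor's capacity and what the slice has recently been through. Cutting mutes the glucose response for a time, and transport probably does too, whichever device collects the samples. A two-hour rinse is unlikely to undo that, so Thursday's reading would probably exaggerate the share retained a week later.

Move the reference run to Friday, about 24 hours after arrival. Time in the box doesn't count. Unpack onto collagen- and fibronectin-coated gas-permeable dishes so the tissue stays oxygenated, with at most three slices and 1 mL per 35 mm dish. Include protease inhibitors, incubate at 30 °C, and feed every 8–12 hours.

On Friday, equilibrate and flush at 37 °C, then apply low glucose, high glucose, low glucose and KCl. Normalize each sample to its slice's average basal insulin. Retention is the later mean area under that curve divided by Friday's, for the same donor.

Recovery after cutting has only modest support, and recovery after transport is an inference. If you can spare adjacent slices, compare Thursday with Friday yourself.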